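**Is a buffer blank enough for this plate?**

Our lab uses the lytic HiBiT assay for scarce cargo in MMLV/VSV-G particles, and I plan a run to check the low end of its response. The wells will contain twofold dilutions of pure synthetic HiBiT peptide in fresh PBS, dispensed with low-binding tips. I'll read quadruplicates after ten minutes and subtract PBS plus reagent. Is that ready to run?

**Best answer**

A faint signal compared with a bare blank is worth pausing over. If the thing being measured comes packaged in something the blank lacks, the packaging's effects get counted too. That happens with your lab's particles, which give lytic signal even when untagged, and can mimic a scarce cargo.

However, that error requires particles in the well, and this plate has none. Your samples contain peptide, PBS and reagent, while your blank contains PBS and reagent. The only difference is the very thing whose response you want to measure.

Go ahead as written. Subtract the mean blank, plot signal against peptide amount, and note how far down the response stays linear and distinguishable from the blank's scatter. Buffer is the matched control for this run.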